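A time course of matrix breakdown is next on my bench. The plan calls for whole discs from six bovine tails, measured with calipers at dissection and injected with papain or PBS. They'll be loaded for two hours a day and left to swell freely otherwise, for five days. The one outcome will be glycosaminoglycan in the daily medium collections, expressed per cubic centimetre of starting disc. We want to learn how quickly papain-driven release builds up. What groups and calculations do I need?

The detail that matters is that disc volume is measured before culture. My denominator is fixed before any disc has spent a night in medium.

That deserves a moment's thought, because this culture schedule can complicate hydration measurements. The outer annulus of PBS discs can take on water while that of papain discs remains near fresh values, giving a false impression of drying. It isn't seen consistently across labs, so for a water measurement I would check our controls against day 0 discs from the same tails.

Here, though, I'm dividing an amount in the medium by a starting volume. Later annulus water content appears in neither term. An uncultured disc wouldn't even yield a release curve. What I need is the release caused by puncture, loading and soaking without enzyme, and PBS discs provide exactly that.

1. I'll measure each disc's height and two perpendicular diameters at dissection, estimating volume as π × diameter 1 × diameter 2 × height/4.

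2. I'll randomize discs within each tail to papain or PBS, keeping washing, injection volume and loading identical.

3. I'll collect and replace all the medium at the same point in each daily cycle, recording the volume recovered.

4. I'll assay glycosaminoglycan against standards made up in unused medium, diluting samples into range and correcting for that dilution.

5. For each collection, I'll multiply concentration by recovered volume. The running total divided by initial disc volume gives cumulative release.

6. I'll compare the two curves with confidence intervals, accounting for the tail of origin and repeated collections from each disc.

The difference between those curves is the extra release due to papain, which is what I've been asked for. I'll put all the discs into the two cultured groups and run the ordinary comparison.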